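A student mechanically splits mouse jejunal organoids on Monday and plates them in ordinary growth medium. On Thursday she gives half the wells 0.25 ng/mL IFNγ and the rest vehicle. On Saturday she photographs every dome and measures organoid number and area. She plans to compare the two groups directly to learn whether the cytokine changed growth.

**1. How long did the fragments recover before dosing, and why check that first?**
They had three days. Freshly broken fragments establish poorly in even 0.25 ng/mL IFNγ, which can masquerade as growth inhibition. At this dose, 90 minutes of recovery avoids the loss.

**2. Was the exposure too long?**
No. Two days is well short of the five that can deplete stem cells.

**3. Should she change her analysis?**
No. Her organoids were already established, so she should compare treated and vehicle wells as planned, reading area as growth and number mainly as survival.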